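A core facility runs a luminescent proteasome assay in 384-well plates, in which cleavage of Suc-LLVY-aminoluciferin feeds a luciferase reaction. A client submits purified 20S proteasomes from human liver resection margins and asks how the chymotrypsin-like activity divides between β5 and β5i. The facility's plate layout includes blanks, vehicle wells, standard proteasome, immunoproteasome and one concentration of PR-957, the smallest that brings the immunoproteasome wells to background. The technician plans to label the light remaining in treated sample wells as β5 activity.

**Question 1. Do the controls justify that label?**

They do not. Liver also contains single intermediates (β1–β2–β5i) and double intermediates (β1i–β2–β5i). The single intermediate needs more PR-957 than the other β5i-containing forms, so it can keep generating light when the immunoproteasome wells are dark. If it supplied a fifth of the activity and were half inhibited, ten percentage points would move wrongly from β5i to β5. Neither a more sensitive detector nor more replicates can correct incomplete inhibition.

**Question 2. How should the facility choose the dose and calculate the share?**

It should obtain all four subtypes, especially the single intermediate. This can be purified from standard-proteasome cells strongly overexpressing β5i, with complete replacement of β5 confirmed by mass spectrometry or immunoblot.

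Next, it should titrate references and sample from about 10 nM to 10 µM, matching enzyme concentration and pre-incubation. Provided that blank-corrected steady luminescence is proportional to cleavage rate, inhibition is I = 1 − treated signal/vehicle signal.

The right dose fully blocks the single intermediate while sparing standard proteasome. A starting point is 1 µM for 30 minutes at 37°C, but the curves decide, since excess inhibitor also hits β5. If no clean window exists, the facility should maximize the gap between those two curves.

Assuming activities add, the β5i share is f = (I_sample − I_standard)/(I_reference − I_standard). Using immunoproteasome as reference gives the lower estimate, and using single intermediate gives the upper.

**Question 3. What can the client be told if that reference is unavailable?**

The facility should use the highest dose that spares standard proteasome and report a lower bound. A signal that keeps falling after immunoproteasome is blocked, but before standard proteasome responds, suggests intermediates.

With or without the reference, it should check whether immunodepleting β5i reduces the resistant signal, because the sensitivity difference rests on limited work in engineered cells and the procedure is unvalidated in tissue. Until then, that signal may come from both standard and single intermediate proteasomes. The shares describe activity on this peptide, and do not give particle numbers or protein degradation rates.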